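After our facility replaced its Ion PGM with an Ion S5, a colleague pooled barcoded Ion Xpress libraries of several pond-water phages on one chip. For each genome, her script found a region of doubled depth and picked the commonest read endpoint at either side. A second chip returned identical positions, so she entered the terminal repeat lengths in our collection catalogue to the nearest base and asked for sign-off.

Both chips read Ion Xpress fragments, so any terminal DNA lost during preparation was missing from both. Endpoints and depth can then agree while sitting about 75 bp inside one true end, even with the other exact. Evidence for that size is slim, so measure each end directly. Sanger-sequence virion DNA outward from primers 150–250 bp inside each repeat boundary, and take the base before the untemplated A where the signal halves. Meanwhile, the catalogue should list the positions as approximate and the lengths as likely minimums.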